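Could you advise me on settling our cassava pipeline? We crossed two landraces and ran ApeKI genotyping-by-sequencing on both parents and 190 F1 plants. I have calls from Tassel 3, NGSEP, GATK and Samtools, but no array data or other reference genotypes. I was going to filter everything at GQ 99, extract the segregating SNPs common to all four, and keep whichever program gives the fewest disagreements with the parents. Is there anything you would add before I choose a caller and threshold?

Above all, score each caller's whole output, including sites where hardly any plants carry the minor allele. These are mostly monomorphic positions with false heterozygotes, and your intersection would throw that evidence away. Programs that tie on shared markers can be far apart here. Tassel 3 can report on the order of thirty times more spurious SNPs at GQ ≥99 than GATK does at just GQ ≥20. That refers to sites, not errors per call, and the evidence is slim and from old versions, so find your own figure as follows.

First clean the files by removing unrelated plants, poorly sequenced samples, repeats and sites fixed for the alternative allele. Apply a GQ cutoff and retain sites called in about 80% of plants or more.

With n called plants at a site, work out Ho as heterozygotes/n and MAF as minor allele copies/(2n). Let these identify the cross, since your parents can be miscalled too.

Treat Ho below 0.2 as AA×AA, where any call with the minor allele is an error. For Ho from 0.2 to 0.8, MAF up to 0.37 indicates AA×Aa, where the errors are minor-allele homozygotes and inconsistent parents. Higher MAF indicates Aa×Aa, where they are homozygous parents. Treat Ho above 0.8 as AA×aa, and count homozygous progeny and heterozygous parents. Never judge on that last class alone, because it rewards overcalling heterozygotes.

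Rerun this over a range of cutoffs, as GQ means different things in each program. Taking calls in the two middle classes as yield, draw one plot of monomorphic errors against yield and another of middle-class errors. Plot AA×aa errors against AA×aa calls. Pick the combination with the fewest errors at comparable yield.

For the map, retain sites with consistent parents and Ho of about 0.4–0.6, a window you would widen for a small family. Finally, look for Ho clusters at 0, 0.5 and 1, mappable MAF peaks at 0.25 and 0.5, and linkage groups matching cassava's 18 chromosomes. Bear in mind that false heterozygotes in progeny at mappable sites escape these counts.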